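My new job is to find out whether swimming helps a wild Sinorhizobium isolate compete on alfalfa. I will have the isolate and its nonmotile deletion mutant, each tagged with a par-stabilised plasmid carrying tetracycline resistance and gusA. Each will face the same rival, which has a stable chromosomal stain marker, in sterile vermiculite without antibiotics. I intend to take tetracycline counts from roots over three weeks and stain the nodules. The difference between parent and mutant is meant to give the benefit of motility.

The answer will be a difference between two counts, and each count requires the cell both to be there and to have kept its plasmid. If parent and mutant retain it unequally on roots, I could credit motility with a difference in labelling. Even equal loss would make both look worse against the rival.

Is that a reasonable worry? Some wild bean Rhizobium isolates lose the par-stabilised pGM01 without selection while a reference strain keeps it. I have another genus and another construct, so I cannot predict the outcome from that. I need a retention figure for each of my two strains.

First, I will grow them separately without tetracycline through two 1:1,000 transfers, about 20 generations in all. I will plate on plain medium, patch about 100 colonies of each onto tetracycline and record the fraction that grows.

Second, I will include plants inoculated with each strain alone. If either strain's counts decline, I will recover colonies from those roots without antibiotic and patch them too.

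If both stay near 100%, the selective counts stand, and a collapse of the mutant is a real collapse. If either loses the plasmid, its counts are only minimums. My first attempt at a better count would be the same chromosomal marker in both backgrounds, each checked against its unmarked version. Strain-specific PCR on colonies from plain plates would be my alternative.

Third, I will set the root counts beside nodule occupancy. Patchy or absent staining, or plenty of nodules from a strain I can barely count, would send me back to the retention results. With only one stably marked rival present, I can assign unstained nodules to the plasmid-tagged strain.

I will calculate the benefit of motility from tetracycline counts only if both strains pass, and otherwise recount both by the same plasmid-independent method.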